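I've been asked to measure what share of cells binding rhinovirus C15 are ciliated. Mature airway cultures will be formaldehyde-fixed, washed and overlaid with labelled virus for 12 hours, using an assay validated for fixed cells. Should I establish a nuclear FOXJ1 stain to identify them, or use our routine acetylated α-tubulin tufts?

Fixation might spoil binding, but the validation covers that.

I'd be identifying cells after an exposure, and cells responding to harm can drop their markers. Many apparent macrophages in injured zebrafish retina lack their reporter, possibly because they turn it down. Similarly, 12 hours of rhinovirus C infection can disperse apical tubulin while FOXJ1 remains, making ciliated cells look non-ciliated. Labs differ on this, so with live cultures I'd check, using FOXJ1 for identity.

But that change requires a living, infected cell. Mine will be dead and cross-linked before the virus arrives, with their tufts fixed in place. I'll use the routine stain, collect stacks, and divide tufted virus-binding cells by all virus-binding cells.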